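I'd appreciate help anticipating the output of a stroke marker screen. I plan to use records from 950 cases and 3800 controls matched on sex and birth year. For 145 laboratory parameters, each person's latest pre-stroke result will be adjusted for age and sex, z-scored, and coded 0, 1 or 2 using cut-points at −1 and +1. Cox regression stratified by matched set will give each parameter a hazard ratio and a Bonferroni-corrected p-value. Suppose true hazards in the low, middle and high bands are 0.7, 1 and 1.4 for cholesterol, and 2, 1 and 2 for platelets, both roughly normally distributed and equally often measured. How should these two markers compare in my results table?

Cut-points at ±1 place roughly 16%, 68% and 16% of people in the three bands. Matching and equal measurement frequency put the markers on a similar footing, but one hazard ratio from a 0, 1, 2 code forces both steps to multiply risk by the same factor.

Cholesterol fits that assumption, with steps of 1.43 and 1.40. Its cases will divide roughly 11%, 67% and 22%, so their mean code exceeds that of controls. With complete data, the standard error of the log hazard ratio is roughly 0.065, giving z of about 5.3 against a Bonferroni threshold of about 3.6.

For platelets, risk halves over the first step and doubles over the second. Cases will divide roughly 24%, 52% and 24%, a large departure from controls, yet both groups have a mean code of 1. The fitted slope responds to that mean, so the two excess risks cancel. Skew could leave a small slope, but a roughly normal distribution is unlikely to supply enough imbalance for significance.

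The table should show cholesterol at about 1.4 per band and significant, with a corrected p-value of very roughly 0.00001, although missing results would weaken this. Platelets should show a hazard ratio near 1.0 and a corrected p-value near 1, despite having the stronger association. Fitting the bands as categories, with the middle as reference and a two-degree-of-freedom test, would recover hazard ratios near 2 for both platelet extremes and should rank platelets above cholesterol.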